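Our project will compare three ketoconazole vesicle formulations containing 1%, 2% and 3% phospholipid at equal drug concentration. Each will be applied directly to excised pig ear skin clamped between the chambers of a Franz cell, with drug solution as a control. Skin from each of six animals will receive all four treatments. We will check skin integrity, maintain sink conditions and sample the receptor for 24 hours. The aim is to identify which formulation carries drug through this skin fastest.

A hasty report might label these results release rates, although they measure permeation, and the two rankings need not agree. In release testing, a synthetic membrane is supposed to be an inert support. Vesicles can associate with it and mimic slow release, so every formulation must then be compared across candidate membranes. Here the only barrier is skin, and its interaction with the vesicles is part of the effect we want to measure. We will therefore use the standard permeation analysis without screening membranes.

We will calculate cumulative permeation as Q = (CV + vS)/A. Here C is the current concentration, V the receptor volume, v the sample volume, S the sum of earlier concentrations and A the exposed area. We will fit the steady-state portion against time, taking the slope as flux and the time-axis intercept as lag. Cells that never reach steady state will be flagged.

We will compare fluxes with animal as a blocking factor and report differences with confidence intervals. The ranking will apply to pig skin under these conditions.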